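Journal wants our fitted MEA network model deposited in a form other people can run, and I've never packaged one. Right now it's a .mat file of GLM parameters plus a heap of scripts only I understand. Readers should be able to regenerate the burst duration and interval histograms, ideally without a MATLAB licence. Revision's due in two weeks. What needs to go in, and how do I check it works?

I would deposit a small package on Zenodo that runs in both MATLAB and GNU Octave, which is free and will probably run your code with few changes. Try that today, since toolbox calls are the usual obstacle. If they are hard to replace, port only the simulator and burst analysis to Python. Readers do not need to rerun the fitting.

Save the parameters as plain arrays using save with the -v7 option, which both Octave and SciPy can read. Extract the coefficients from any fitted model objects first. Include the simulator, the burst detector with the paper's exact thresholds, and one script that produces both histograms with the published bin edges. Add the simulated spike times behind the figures, the histogram counts, and the recorded burst statistics if you plot them for comparison.

Keep the fitted spike count distribution when replacing toolbox calls. If it is negative binomial with mean λ and shape r, draw g from Gamma(shape r, scale 1/r) independently per electrode and bin, then sample Poisson(gλ). With a saturating nonlinearity, substituting plain Poisson can lengthen bursts, apparently because runs of empty bins help end them.

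The README should give the command to run, software versions, expected runtime and model equations, including the count distribution and any shape parameter. Define every array, including units, bin width, link function, basis functions, electrode order and which coupling index is the source. Add a licence, commonly MIT for code and CC BY 4.0 for data.

Check it in three stages. First, the packaged analysis should reproduce the published counts exactly from the saved spikes. Second, the old and new simulators should give the same conditional intensities, to rounding error, when fed the same spike history. Third, run each freely with 10 to 20 seeds and compare burst counts, medians and tails. Only this stage tests the sampler. Identical seeds will not generally give identical spikes across MATLAB, Octave and Python, so put the expected ranges in the README, along with a short demo run.

Build it in the first week, then have a colleague run it on a machine without MATLAB, using only the README. That exposes hardcoded paths and forgotten helper functions while there is time to fix them. Zenodo lets you reserve a DOI before publishing, so you can put it in the manuscript now.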